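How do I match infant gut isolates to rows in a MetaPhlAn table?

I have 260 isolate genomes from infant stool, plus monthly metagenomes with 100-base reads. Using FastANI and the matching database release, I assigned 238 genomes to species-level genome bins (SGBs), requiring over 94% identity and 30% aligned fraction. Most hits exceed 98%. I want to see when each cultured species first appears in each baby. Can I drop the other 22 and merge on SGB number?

Hold off on both. Even a 98% match only tells you which reference genome is closest. Your table was built by detecting marker genes, and those can place every isolate of a bin under a different SGB. After merging, a species present from birth might seem never to arrive.

With only 260 genomes, test them all. Use ART's HiSeq 2500 model to make 100-base reads at tenfold coverage, one read set per genome. Run each through MetaPhlAn exactly as you ran the infant samples, including the version and database. Expect one dominant SGB, since several substantial hits suggest contamination or ambiguous markers.

Now tabulate those calls against your FastANI labels. Leave matching labels alone, rename any bin whose members all get the same alternative, and settle split bins genome by genome. Your 22 leftovers take whichever SGB MetaPhlAn assigns, so discard only those it cannot place either.

Save both labels and merge on the final one, retaining any group suffix. If an isolate goes undetected in its own reads, its abundance in the babies is unknown rather than zero.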